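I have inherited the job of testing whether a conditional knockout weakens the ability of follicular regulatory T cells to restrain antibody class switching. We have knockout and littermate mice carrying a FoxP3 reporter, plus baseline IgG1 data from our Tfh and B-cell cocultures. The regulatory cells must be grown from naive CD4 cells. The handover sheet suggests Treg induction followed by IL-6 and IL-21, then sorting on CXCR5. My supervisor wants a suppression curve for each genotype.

Those curves will mean little unless the cells I add still contain FoxP3. The handover route worries me because IL-6 and IL-21 strip it from culture-induced Tregs. Most CXCR5+ cells would be FoxP3-negative, and weak suppression could reflect the preparation instead of the gene. Anti-IL-2 would also cost me FoxP3, while extra IL-2 would hold back CXCR5. Since TGF-β induces both markers and the cells secrete enough IL-2, I need just one culture.

First, I will coat flat-bottom 96-well plates with anti-CD3 and anti-CD28 at 2 µg/mL apiece, then dispense 4×10⁴ naive cells in 200 µL complete RPMI per well. For more cells I will fill more wells.

Second, I will include TGF-β, anti-IFN-γ and anti-IL-4 at seeding, and nothing else. My titration will begin at 5 ng/mL TGF-β and 10 µg/mL of each blocker. The TGF-β cannot wait until the next day, or CXCR5 will barely appear.

Third, I will pilot this with littermate cells, because the yield of around 40% or more double-positives is based on one laboratory's work. Wells without TGF-β, with IL-2, and with IL-6 plus IL-21 will anchor my gates. Too many cells with FoxP3 alone would point to excess IL-2 or late TGF-β, and too many with CXCR5 alone to insufficient IL-2.

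Fourth, I will leave both genotypes in their wells until day 3.5 and sort on CXCR5 and the reporter together. Reporters can linger, so I will verify FoxP3 protein intracellularly. I also want high Bcl6 and PD-1, low CD25, and detectable GITR and c-Maf.

Finally, I will add matched, graded numbers of sorted cells to the cocultures and plot IgG1 switching relative to wells without regulators. These are Tfr-like cells, so any genotype difference deserves confirmation with Tfr cells taken directly from mice.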